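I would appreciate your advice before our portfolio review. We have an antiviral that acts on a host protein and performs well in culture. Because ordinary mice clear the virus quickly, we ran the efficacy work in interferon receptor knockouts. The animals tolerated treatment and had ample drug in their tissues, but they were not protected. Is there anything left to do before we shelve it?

Test the drug in primary macrophages from both the knockout strain and wild-type mice before you shelve it. A host target can depend on interferon without any obvious connection, so your animals may have been unable to benefit. Keep culture conditions matched, use nontoxic doses, and make sure both cultures support infection. Subtract treated from vehicle log10 titer within each genotype, and test whether the two effects differ. If the drug works in both, shelving is reasonable. If it works only in wild-type cells, defer the decision and seek efficacy in an interferon-competent system.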